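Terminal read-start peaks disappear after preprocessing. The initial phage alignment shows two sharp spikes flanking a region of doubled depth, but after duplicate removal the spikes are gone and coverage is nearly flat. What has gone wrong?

Duplicate removal has almost certainly erased a real signal. Reads from a fixed genome end all start at the same base, so the software mistakes independent molecules for PCR copies. With deep single-end data, it also caps coverage, flattening the doubled region. Your original pattern is characteristic of a direct terminal repeat collapsed into one copy in the assembly.

1. Go back to the original reads and skip deduplication and depth normalisation. Trim adapters and poor 3′ ends, but avoid cropping genomic bases from the 5′ ends, which shifts the peaks.

2. Remap and count read starts separately for each strand, or run PhageTerm. Expect a forward peak at the left edge of the doubled region and a reverse peak at the right. The span between them estimates the repeat length. PCR jackpots would be unlikely to bracket a plateau this way.

3. Confirm both boundaries by Sanger sequencing outward on phage genomic DNA. Peaks mark where library fragments end, which in Ion Torrent data may be short of the true terminus, so allow room to read past them. Primers in unique sequence should give traces that stop at the true ends. If the repeat is too long to read through, prime inside it and look for the signal to drop by about half.

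4. Reopen the assembly at the start of the confirmed repeat and put a copy at each end.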